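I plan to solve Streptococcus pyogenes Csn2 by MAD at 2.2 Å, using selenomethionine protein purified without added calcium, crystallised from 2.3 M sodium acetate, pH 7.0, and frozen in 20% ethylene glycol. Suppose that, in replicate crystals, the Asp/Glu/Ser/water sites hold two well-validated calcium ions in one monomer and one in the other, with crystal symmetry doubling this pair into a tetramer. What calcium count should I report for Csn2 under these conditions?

The obvious reading is three calcium ions per asymmetric unit and six per tetramer. One monomer holds two, the other holds one, and crystal symmetry doubles the pair.

The first thing that could undo that count is misidentification. In 2.3 M sodium acetate, sodium is a serious candidate for any oxygen-lined site, and its metal–oxygen distances, around 2.4 Å, resemble those of calcium. However, sodium has ten electrons against eighteen for the calcium ion and gives much weaker anomalous scattering. You specify well-validated calcium in replicate crystals, so identity is settled. The absence of added calcium is no contradiction, because a protein can carry bound ions from the expression host or collect traces from reagents.

The second is a counting error from symmetry. An ion lying exactly on the twofold axis would be shared between asymmetric units and would not double. Nothing you describe suggests this, as the ions occupy sites assigned to individual monomers.

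The third is incomplete loading. You supply no calcium, acetate binds it weakly but is very abundant, and concentrated sodium may compete for the sites. The unequal monomers could therefore reflect a site emptied during preparation, or a local difference in conformation or packing. This would matter if you were claiming the maximum capacity or the stoichiometry inside the cell, where two per monomer would give eight. It does not alter what is bound under your stated conditions, and you should not model a fourth ion without density for it.

The direct count holds. Report six calcium ions per Csn2 tetramer, three per asymmetric unit, distributed as two in one monomer and one in the other. Give their occupancies and B factors, and state that the crystals grew from 2.3 M sodium acetate at pH 7.0 without added calcium.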